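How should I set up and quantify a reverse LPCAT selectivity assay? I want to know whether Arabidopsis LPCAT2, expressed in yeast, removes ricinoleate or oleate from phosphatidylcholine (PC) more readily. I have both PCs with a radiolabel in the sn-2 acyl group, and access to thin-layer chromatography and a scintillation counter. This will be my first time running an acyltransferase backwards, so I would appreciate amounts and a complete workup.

**Best answer**

Most people would add unlabelled oleoyl-CoA as a trap, wash away the lipids and count the acyl-CoA. That gives the wrong winner here. With LPCAT2 in yeast microsomes, oleate is recovered mainly as acyl-CoA, but nearly all released ricinoleate appears as free acid, even with the trap. It leaves in the chloroform, so ricinoleate looks barely used although it actually comes off PC several times faster.

You need to count both extraction phases:

1. Prepare microsomes from yeast lacking its own LPCAT, expressing either LPCAT2 or the empty vector. Freeze-dry portions containing 43 µg protein.
2. Deliver 9 nmol total sn-2-labelled PC in benzene, using an equimolar mixture of your two substrates. Work in a fume hood and evaporate the solvent.
3. Add 200 nmol CoA, 1 mg albumin and 10 nmol unlabelled oleoyl-CoA in 100 µl phosphate buffer, pH 7.2. Incubate for an hour at 30 °C.
4. Extract with acetic acid and chloroform/methanol. **Keep both layers and the denatured protein.**
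5. Separate the chloroform phase by thin-layer chromatography and count free ricinoleic and oleic acids individually. Almost all of your ricinoleate product will be here.
6. Wash the aqueous phase and protein with chloroform. Saponify, acidify, extract, separate and count their fatty acids. These represent the acyl-CoA.
7. Convert counts to nanomoles. For each acyl group, calculate release = (acyl-CoA + free acid) with LPCAT2 − (acyl-CoA + free acid) with empty vector.

Expect only traces of intact ricinoleoyl-CoA, and don't take that as a failed assay. The likely explanation is that it forms and is then cleaved by yeast thioesterases, though a phospholipase might release some acid directly. The sum covers both routes.

Use both phases from your very first run, and give selectivity as total ricinoleate release divided by total oleate release.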